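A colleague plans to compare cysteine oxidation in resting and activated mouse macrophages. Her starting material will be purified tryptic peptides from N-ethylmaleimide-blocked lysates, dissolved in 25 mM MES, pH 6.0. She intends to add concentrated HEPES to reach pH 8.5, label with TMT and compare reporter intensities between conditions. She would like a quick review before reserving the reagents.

The usual first move would be to raise the pH, just as she proposes, and here it is correct.

There is a similar-looking situation in which that adjustment is wasted. When intact protein in a mammalian lysate is headed for SP3 cleanup, ethanol brings it onto carboxylate magnetic beads directly from pH 6.0 MES with SDS and Triton X-100. This works even with 100 mM N-ethylmaleimide, so those lysates should go onto the beads as they are.

Her tubes, however, will hold purified peptides, and their next step is a reaction with TMT. The reagent couples to unprotonated amines at peptide N-termini and lysine side chains. At pH 6.0 those groups are mostly protonated, so labeling under standard conditions would be incomplete and the comparison would suffer. Efficient protein capture in mild acid has no bearing on this chemistry.

She should add the HEPES, confirm that it has overcome the MES and brought the samples to about pH 8.5, and label as planned.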